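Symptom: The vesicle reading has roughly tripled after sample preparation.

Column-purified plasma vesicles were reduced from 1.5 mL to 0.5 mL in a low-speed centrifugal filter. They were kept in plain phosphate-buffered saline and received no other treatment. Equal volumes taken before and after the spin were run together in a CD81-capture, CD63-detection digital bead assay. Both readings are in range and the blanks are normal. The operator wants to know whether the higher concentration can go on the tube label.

Likely cause: The sample is more concentrated, as intended.

A rise of this size needs a second look when it follows treatment with concentrated Tween-20. That detergent probably divides vesicles into several fragments that each display both markers, increasing the count without adding vesicles. Here the sample stayed in saline and was only spun gently, so there was no disruption step. Reducing the volume to a third accounts for the change.

Action: Carry out the ordinary recovery check.

1. Convert both readings to concentrations using the same calibration curve, and apply any dilution factors.
2. Calculate recovery as (final concentration × 0.5 mL)/(starting concentration × 1.5 mL).
3. Compare the result with your laboratory's acceptance limits. A threefold rise corresponds to essentially complete recovery, while a somewhat smaller rise usually reflects loss on the filter.
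4. If recovery exceeds 100% by more than the assay's imprecision, recheck the volumes and dilutions.

When recovery is acceptable, label the tube with the measured concentration and continue. This increase calls for no additional disruption control or correction.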